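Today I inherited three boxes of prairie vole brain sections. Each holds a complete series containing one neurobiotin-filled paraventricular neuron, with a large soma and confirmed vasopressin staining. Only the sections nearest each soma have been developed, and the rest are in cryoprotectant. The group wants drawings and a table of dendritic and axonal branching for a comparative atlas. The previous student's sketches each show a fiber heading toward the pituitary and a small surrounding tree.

These are magnocellular vasopressin cells, and that changes how I should read the sketches. In rats, such cells can give off several axon-like processes from the soma or proximal dendrites. That rests on few cells, without confirmed initial segments, so I cannot assume it for voles. Still, accepting the surrounding tree as dendritic could erase a projection from the atlas.

I will inventory all origins at 100× and photograph them through focus, since tracer can enter a touching process from another neuron. Names can wait until I know each full course. A long run at unchanging caliber or a profuse arbor of fine beaded strands would persuade me that something is axon-like. A few beads would not.

That means I need the stored tissue. I will screen alternate sections outward until label ends, then develop those between. Label can drop out in myelinated bundles and return, so a fiber lost at the stria medullaris sends me on to the habenula, with any link marked as inferred.

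My table needs separate columns for independent axons, collaterals and doubtful beaded processes. Incomplete filling makes these lower bounds.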